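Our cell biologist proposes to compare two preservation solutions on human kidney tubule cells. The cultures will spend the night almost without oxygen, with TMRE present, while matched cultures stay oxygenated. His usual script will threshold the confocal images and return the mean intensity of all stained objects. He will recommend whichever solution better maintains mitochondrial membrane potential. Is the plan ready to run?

The design is sound, but the script treats every stained object as a reporter of potential. In C. elegans, severe hypoxia brings out TMRE-stained puncta, and almost all of those in muscle coincide with mitochondrial protein aggregates. Whether their staining depends on potential is unknown. It is also not established that human cells form them, so he should inspect his own images.

He should first count puncta on coded images from each solution, with and without oxygen, and list the counts apart from brightness. If all groups have few, the script can run unchanged.

If any group has many, he should compare the solutions with and without puncta, holding the detection settings constant. He should not simply filter them out, because that could remove polarized mitochondria. If the same solution wins twice, he can recommend it and show both analyses.

If the conclusion changes, he should add FCCP to hypoxic cultures and check that ordinary mitochondrial staining collapses. Spots that stay stained support trying exclusion. Spots that go dark may be real signal, in which case he should report both results and name no winner.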